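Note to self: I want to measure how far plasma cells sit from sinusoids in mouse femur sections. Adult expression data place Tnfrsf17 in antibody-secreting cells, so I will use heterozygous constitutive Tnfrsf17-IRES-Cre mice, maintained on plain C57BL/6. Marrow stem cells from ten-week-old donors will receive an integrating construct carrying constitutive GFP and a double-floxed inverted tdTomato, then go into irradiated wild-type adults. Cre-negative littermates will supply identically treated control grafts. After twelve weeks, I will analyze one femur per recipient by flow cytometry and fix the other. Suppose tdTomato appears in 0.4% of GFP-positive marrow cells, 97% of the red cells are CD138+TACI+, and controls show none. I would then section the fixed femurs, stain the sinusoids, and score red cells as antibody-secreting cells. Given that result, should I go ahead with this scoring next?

A red cell is one that has expressed Cre or descends from one that did, so its colour records history as well as present identity. Adult expression data cannot exclude Tnfrsf17 activity in the embryo or germline, which would matter with an inherited reporter. Here, though, the reporter only enters the cells when the donors are ten weeks old, so earlier Cre had nothing to flip.

Could culture, transduction or engraftment have switched Cre on in stem cells? Their descendants would then carry tdTomato into the much larger myeloid and B cell populations. Instead, only 0.4% of GFP-positive cells are red, a plausible marrow plasma cell frequency, and 97% of those are CD138+TACI+. The absence of red cells in Cre-negative grafts also argues against leaky expression or inversion during vector preparation.

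Both fluorescent proteins are foreign to the recipients and could provoke rejection, but introducing them with marrow after irradiation favours tolerance, and labelled cells are present at twelve weeks. Any partial loss, like vector silencing, would reduce my sample without giving the remaining red cells the wrong identity. Surviving host plasma cells will also be unlabelled, which is acceptable because measuring one cell's distance to a sinusoid does not require finding all the others. Irradiation does remodel sinusoids, so my distances will describe donor-derived cells in reconstituted marrow.

Will the purity measured by flow hold in sections? The two femurs share an animal and a graft, and tdTomato generally survives formaldehyde fixation and frozen sectioning. Fixed marrow does contain autofluorescent cells, which can matter when true positives are rare, but I already have Cre-negative femurs to show that background. The markers include plasmablasts as well as mature plasma cells, and calling them antibody-secreting cells covers both.

I am confident that the label supports this scoring, accepting that a few percent of red cells may be something else. I will go ahead with sectioning and staining, set the red threshold on the control sections, and score the red cells as antibody-secreting cells.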